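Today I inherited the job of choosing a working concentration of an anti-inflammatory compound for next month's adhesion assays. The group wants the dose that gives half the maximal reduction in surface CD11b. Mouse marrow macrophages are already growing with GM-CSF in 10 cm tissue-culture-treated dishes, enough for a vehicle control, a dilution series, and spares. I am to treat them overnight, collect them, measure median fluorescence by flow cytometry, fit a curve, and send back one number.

That number depends on every point retaining its CD11b through collection. These cells cling hard, and warming them in Accutase would itself reduce the staining. A constant fractional loss would leave the midpoint alone, but I cannot assume one. If the compound changes susceptibility to the enzyme, the loss varies with dose and could move my answer.

I will rinse with calcium- and magnesium-free PBS, add 4 mL of room-temperature Accutase, and stop after ten minutes on the bench, staggering dishes to keep time. Released cells go into cold medium with 10% serum. The many holdouts get gently scraped into cold PBS and added to the same tube. Then I will spin at 300 × g for ten minutes, wash, and stain with a viability dye included.

This approach rests on little replication, so I will first check it at vehicle and top dose against spares scraped after 15 minutes in EDTA on ice. If Accutase intensity divided by EDTA intensity, in matched live gates, falls below one beyond replicate scatter, I will shorten the digestion or switch to EDTA. Only then is the curve worth fitting.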